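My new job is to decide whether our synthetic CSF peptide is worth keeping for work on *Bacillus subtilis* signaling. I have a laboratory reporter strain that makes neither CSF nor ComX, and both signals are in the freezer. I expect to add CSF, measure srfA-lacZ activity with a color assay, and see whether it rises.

A pale tube wouldn't settle this, because a signal can act mainly alongside its partner. In a *Vibrio harveyi* luxM luxS strain at mid-log, HAI-1 produces around a thousandth as much light as AI-2 but roughly doubles low AI-2's effect. That varies by lab, and for *Bacillus* it only gives me a reason to look.

I'll compare vehicle, CSF, a subsaturating dose of ComX and both in three independent cultures, harvesting at one fixed time and normalizing to density. If CSF consistently raises activity, either alone or above ComX alone, I'll keep it.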